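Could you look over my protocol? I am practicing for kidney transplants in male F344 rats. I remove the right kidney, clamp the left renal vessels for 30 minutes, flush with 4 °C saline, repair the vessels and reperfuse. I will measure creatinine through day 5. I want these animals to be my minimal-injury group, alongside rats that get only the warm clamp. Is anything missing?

Most people would reach for cold saline too, but it can cause worse, longer-lasting injury than your warm, blood-filled clamp, which is mild at 30 minutes. Flush with histidine-tryptophan-ketoglutarate (HTK) preservation solution at 4 °C instead. Cooling helps only with a suitable fluid: saline is similarly harmful at 4 and 15 °C, while HTK injures less and works best colder. Evidence is limited and labs disagree, so pilot both fluids under identical surgery against your unflushed clamp. Compare creatinine on days 1, 3 and 5 before calling any group minimally injured.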